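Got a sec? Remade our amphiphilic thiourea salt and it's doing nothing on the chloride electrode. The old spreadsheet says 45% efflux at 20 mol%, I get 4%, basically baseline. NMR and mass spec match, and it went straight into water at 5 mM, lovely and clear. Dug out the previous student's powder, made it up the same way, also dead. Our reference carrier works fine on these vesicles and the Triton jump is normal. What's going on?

I'd suspect the stock solvent. Both powders failed from water, and the old runs may have used DMSO or methanol. Some amphiphilic salts give efflux from DMSO but essentially none from plain water, even though they dissolve. Mostly aqueous stocks sometimes work, so check with yours. Compare fresh 5 mM DMSO and water stocks at 20 mol% on the same vesicles. That's about 4% DMSO at 1 mM lipid, so check a matched solvent blank for leakage.

If that doesn't restore it, check the original notebook and traces:

- The assay may have differed. Match the lipid, pH, external anion and readout time, and recalculate the dose.
- The 45% may have been an artefact. Add compound to buffer without vesicles to check for electrode interference or chloride from the salt.

If activity returns, record the stock solvent and concentration with the result, and run a calcein leakage test, because that much amphiphile can simply damage membranes.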